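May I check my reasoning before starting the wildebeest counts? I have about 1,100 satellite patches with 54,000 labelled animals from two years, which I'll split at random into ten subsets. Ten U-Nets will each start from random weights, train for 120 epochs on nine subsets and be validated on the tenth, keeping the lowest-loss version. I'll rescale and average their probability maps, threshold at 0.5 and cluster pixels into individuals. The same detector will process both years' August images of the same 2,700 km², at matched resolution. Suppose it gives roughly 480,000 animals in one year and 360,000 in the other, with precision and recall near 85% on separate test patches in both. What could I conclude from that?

You could conclude that about a quarter fewer wildebeest, roughly 120,000, were in that area when the second set of images was taken.

I wondered whether a different training run might give a very different total, since starting weights and data splits do affect individual networks. But you average ten of them, which would cut independent variation roughly threefold. More importantly, the same fixed detector processes both years, so any tendency to count generously or sparingly largely cancels in the ratio.

Could it still perform differently in the two years? Your test patches address that. The true count is approximately the detected count multiplied by precision and divided by recall, and with both near 85%, that correction is close to one each year. To create this gap from equal numbers, recall would have to fall to about 64% in one year at unchanged precision, far from what you measured.

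So the difference is real. Since the herds migrate, describe it as a change in the number present within those 2,700 km² on those dates.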